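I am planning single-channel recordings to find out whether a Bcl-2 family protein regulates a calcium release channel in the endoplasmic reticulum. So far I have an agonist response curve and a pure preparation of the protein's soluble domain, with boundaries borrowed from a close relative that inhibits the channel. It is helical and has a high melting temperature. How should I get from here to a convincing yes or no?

A negative recording with that preparation would leave your question open. Relatives differ in whether they need their hydrophobic tails: as purified proteins, Bcl-xL appears to need its tail to inhibit IP3R1, while Bcl-2 manages without. Evidence for this is limited and the mechanism is unknown, so test your own protein both ways.

Begin by expressing the entire protein. Check it by intact mass or isoelectric focusing, because the tail can be lost during production without an obvious change on SDS-PAGE. If it is clipped, try inclusion bodies or cell-free synthesis with nanodiscs.

Establish activity in a separate membrane assay, such as protection of liposomes from Bax if yours is a survival protein. Your melting curve shows only that the domain is stable, which an inactive domain can also be.

Finally, choose a submaximal agonist dose from your curve and compare several concentrations of complete protein with vehicle, the soluble domain and the active relative. Repeat near threshold to look for sensitization. Adopt the shorter form only if it matches the complete one.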